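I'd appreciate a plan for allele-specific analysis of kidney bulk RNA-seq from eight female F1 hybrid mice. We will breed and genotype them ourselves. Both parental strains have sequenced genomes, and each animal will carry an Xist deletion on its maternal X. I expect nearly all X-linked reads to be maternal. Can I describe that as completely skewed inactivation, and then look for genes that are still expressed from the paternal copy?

Yes, you can. A lopsided X ratio needs more scrutiny in public samples, where a small fraction are imbalanced on autosomes as well, and where the ratio is the only evidence of skew. There, you would screen each sample using two size-matched autosomes. Your genotyped animals carry an X that lacks Xist and cannot be silenced. It is the active X throughout the tissue, so one-sided expression reflects skew by design.

1. List the SNPs that distinguish the parental strains, using their DNA sequences. Don't discover sites from the RNA, where complete skew makes heterozygous positions look homozygous.

2. Align to both parental genomes, or to a reference with those SNPs masked, to limit mapping bias. Exclude the pseudoautosomal region.

3. Count maternal and paternal fragments for each gene, counting each fragment once. Set your depth requirement on the total. Requiring reads from both alleles, or a mean allele fraction near one half, would throw away the properly silenced genes.

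4. Calculate maternal / (maternal + paternal) for each gene. You know which parent supplied each allele, so there is no need to fold the fractions.

5. Take the median across X-linked genes in each mouse, leaving out Xist, which is expressed from the inactive chromosome. Expect a value close to 1.

6. Look for genes whose paternal counts consistently exceed what sequencing and alignment errors would give. Inspect their alignments, and check for agreement among SNPs where a gene has several.

Report the near-total maternal expression as the complete skew that the cross was built to produce, and take genes with reproducible paternal expression forward as candidates for escape from inactivation.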